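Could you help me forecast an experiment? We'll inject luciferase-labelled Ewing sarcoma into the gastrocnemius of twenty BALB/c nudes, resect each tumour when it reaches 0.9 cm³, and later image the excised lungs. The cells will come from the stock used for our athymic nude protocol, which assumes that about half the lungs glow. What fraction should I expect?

The usual concern would be unequal primary size at surgery, but operating at a fixed volume covers that.

Your borrowed figure, however, combines how often something happens with how often it becomes conspicuous. Change the setting and the second can collapse while the first holds steady. Protein mapping by BioID has this weakness: an enzyme tags its neighbours with biotin, but some take the tag badly, possibly having few reachable lysines, and seem not to be there.

For you, the overlooked neighbour is a deposit with too few cells to give measurable light. If the new host keeps deposits small, you'll mistake affected mice for clear ones.

That particular strain can do so, probably because these tumours grow more slowly in it. Be prepared for almost no luminescent lungs, and nothing visible by eye, while provisionally expecting micrometastases in 50–60% of untreated mice. Other groups' results are mixed, so treat this as a forecast to test.

Start with ten of your animals, ideally beside some athymic nudes, and regard a longer wait for surgery as a warning. After imaging, fix all the lungs and examine regularly spaced H&E levels, noting lesion size separately from incidence. Write histology into the protocol now as the primary endpoint, and use that rate to power later work.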